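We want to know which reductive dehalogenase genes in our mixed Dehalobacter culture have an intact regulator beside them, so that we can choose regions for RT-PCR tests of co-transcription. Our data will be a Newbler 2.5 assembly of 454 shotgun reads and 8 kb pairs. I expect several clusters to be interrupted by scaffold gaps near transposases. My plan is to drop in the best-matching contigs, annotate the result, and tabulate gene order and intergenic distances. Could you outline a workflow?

Your gene table will depend mostly on how you make those joins. In these assemblies, a repeat contig often fits several sites but ends in sequence belonging to only one, and neighbouring contigs often overlap. Dropping one in whole can put another locus's gene fragment beside your dehalogenase, while a doubled overlap can distort a spacing or break a reading frame. Accepting only perfect ends would leave real neighbours unconnected.

1. Run BLASTN against all contigs with the 1,000 bases on each side of the gap. Inspect local hits with more than 95% identity and an E-value below 1e-10, including those with mismatching tips. Continue from each new contig until you reach the other side, reusing repeats as needed. Don't lean on depth, as the strains have different single-copy levels.

2. Search each mismatching tip on its own. If it matches the flank of another repeat copy and reads anchored in your cluster do not support it, delete it and use the unique flank. Otherwise it may be a strain variant or the wrong repeat, so carry both versions until the 8 kb pairs or PCR decide.

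3. Build the consensus with one copy of every overlap, leaving agreeing tips untouched.

4. Confirm both junctions with pairs. If the flanks also connect directly, test the version containing the repeat first, because mapping may overlook a false deletion. Check clipped reads even at perfect joins, since a strain without the insertion could have an uninterrupted operon.

5. Set the fill's length against the mate-pair estimate. Extra length can mean that one strain lacks the element. Missing length can mean tandem copies, so map to two copies linked by 50 Ns. Correctly spaced pairs over that link show a tandem somewhere, though not necessarily in your cluster.

Amplify and sequence any cluster gap that stays open. Then annotate the confirmed sequences, list strain variants separately, and design your RT-PCR primers in their unique regions.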